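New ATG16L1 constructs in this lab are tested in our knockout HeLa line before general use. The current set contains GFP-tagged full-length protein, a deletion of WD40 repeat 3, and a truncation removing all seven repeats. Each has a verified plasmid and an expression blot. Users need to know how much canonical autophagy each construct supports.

1. Expect the repeat deletion to perform worst. Breaking the propeller essentially abolishes LC3 lipidation, and bafilomycin cannot preserve LC3-II that was never made.
2. Make stable, expression-matched lines and include knockout cells. Check the full-length rescue against parental cells, because overexpression can inhibit autophagy.
3. Harvest after 0, 1, 3, 6 and 12 hours of starvation or Torin1, adding 24 hours for Torin1. The truncation can lag by hours, appearing dead early and normal late.
4. Subtract loading-normalized LC3-II without bafilomycin from that with it, because band intensity alone does not measure flux.
5. Label with azidohomoalanine for 18 hours, chase for two, and read retention 12 hours later. More label means less degradation. Compare untreated lines directly, since normalizing each to itself would erase any basal defect in the truncation.
6. Co-immunoprecipitate FIP200, WIPI2 and ATG5 before and after induction. A broken propeller can prevent FIP200 binding despite an intact site.
7. Record what you observe before assigning a phenotype. The evidence is limited, and some labs find the truncation largely harmless.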